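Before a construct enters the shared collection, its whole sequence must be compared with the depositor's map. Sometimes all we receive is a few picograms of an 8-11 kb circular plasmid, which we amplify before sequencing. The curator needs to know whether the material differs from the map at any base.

A quick "perfect match" from back-to-back primers would wrongly certify about 50 bases that came from the oligos.

1. Point the primers toward each other instead, spanning about 130 bp without overlapping, so that a product circling the plasmid includes both sites internally.
2. Use PrimeSTAR GXL. Despite competition from the short amplicon, it makes this circle-plus-overlap product with little loss of efficiency.
3. Sequence the larger gel band, since the smaller covers only the overlap.
4. Judge each site by reads continuing beyond its primer's 5′ end. Check mixed calls separately, because oligo carryover remains possible.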